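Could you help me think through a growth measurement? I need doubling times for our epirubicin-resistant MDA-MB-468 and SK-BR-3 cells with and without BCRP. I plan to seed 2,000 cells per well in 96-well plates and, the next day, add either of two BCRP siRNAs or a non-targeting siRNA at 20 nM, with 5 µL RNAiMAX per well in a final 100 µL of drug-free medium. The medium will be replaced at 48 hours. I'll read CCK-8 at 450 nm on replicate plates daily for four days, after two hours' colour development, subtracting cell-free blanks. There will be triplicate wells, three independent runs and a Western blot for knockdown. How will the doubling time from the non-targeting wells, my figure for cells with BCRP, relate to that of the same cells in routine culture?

Non-targeting wells represent routine growth only if their treatment is nearly harmless. The siRNA at 20 nM is ordinary, and a few days without epirubicin should have a modest effect, perhaps speeding growth if the cells are normally kept in drug.

The lipid is a different matter. A 96-well transfection normally uses roughly 0.1 to 0.3 µL of RNAiMAX, whereas 5 µL is an amount suited to a six-well plate. The planned dose is therefore roughly 15 to 50 times too high, making up 5% of the medium, and it sits on only about 2,000 cells for 48 hours. With just 2 pmol of siRNA to complex, much of the cationic lipid remains free to damage plasma and endosomal membranes. Mild stress at a normal dose might be tolerable, but this excess is likely to cause extensive arrest, detachment and death in both lines. Epirubicin resistance offers no dependable protection against that damage.

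The medium change will then remove loosely attached cells. Because CCK-8 reports cellular reducing activity, both cell loss and metabolic injury will lower the signal, possibly almost to the blank. All three siRNA groups share the exposure, but matching it cannot restore normal growth, and any BCRP effect could be hidden. A Western blot showing knockdown would not reveal this problem.

The non-targeting doubling time will therefore most likely be much longer than in routine culture, or undefined because the signal stays flat or falls. It should not be reported as the normal figure for cells with BCRP. Check whether 5 µL was meant to be diluted reagent, and otherwise titrate about 0.1 to 0.3 µL per well in each line alongside untreated and lipid-only wells. Choose a dose that gives knockdown while non-targeting cells grow like untreated ones, and fit doubling times over the exponential phase, checked against cell counts.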